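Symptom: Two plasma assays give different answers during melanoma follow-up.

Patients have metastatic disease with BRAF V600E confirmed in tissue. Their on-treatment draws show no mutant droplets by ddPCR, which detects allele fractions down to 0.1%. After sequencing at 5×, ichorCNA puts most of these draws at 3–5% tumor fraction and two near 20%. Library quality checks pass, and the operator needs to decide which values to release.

Action: Establish your background before releasing either group. Run healthy plasma kept out of the normal panel, plus patient plasma independently known to carry little tumor, since donors alone may read too low. ichorCNA bottoms out around 5% in some datasets despite low-purity tuning, while in others it reaches zero even with tumor present. Label results within your background unquantifiable. If the two high draws clearly exceed it, keep them as plausible tumor signal and compare their profiles with tissue. Undetectable BRAF concerns one locus and sets no ceiling on tumor fraction.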